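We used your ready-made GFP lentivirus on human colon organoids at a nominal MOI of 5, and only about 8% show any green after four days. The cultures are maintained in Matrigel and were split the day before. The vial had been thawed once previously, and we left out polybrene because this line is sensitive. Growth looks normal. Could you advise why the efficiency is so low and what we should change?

Most likely the virus never reached the cells, since set Matrigel blocks it almost completely and intact organoids also limit access. Omitting polybrene and refreezing the vial probably added smaller losses.

Remove the Matrigel and digest with TrypLE to small clusters. Count a dissociated sample, then add fresh virus at MOI 5 and 20 in medium with 10 µM Y-27632. Spin at 600 g for an hour at 32°C, incubate for four hours at 37°C and re-embed, keeping Y-27632 for three days. Protamine sulfate at 5 µg/mL is worth testing as a gentler enhancer.

Alongside, infect HEK293T cells with the old vial. Weak GFP at 72 hours indicates lost titer, while bright GFP points to delivery or promoter silencing (EF1α usually outlasts CMV). If efficiency stays low, sort or select the positives.

If you must label after embedding, Matrigel mixed 1:1 with packed 0.5 wt% alginate microgels lets virus through, but pilot it for colon organoids.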